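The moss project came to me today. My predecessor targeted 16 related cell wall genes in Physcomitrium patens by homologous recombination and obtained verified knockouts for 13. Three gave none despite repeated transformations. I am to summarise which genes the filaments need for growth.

I will record those three as undetermined. An awkward locus or poor construct would have spoiled every attempt, and in a redundant family such obstacles may be commoner than lethality. I don't know our failure rate for dispensable moss genes, so I will estimate it from known viable knockouts and multiply by 16 to see whether three is even surprising.

Then I will look for verified mutants elsewhere and arrange inducible deletion of the rest. I will write "essential" only where confirmed gene loss stops growth while uninduced controls carry on.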